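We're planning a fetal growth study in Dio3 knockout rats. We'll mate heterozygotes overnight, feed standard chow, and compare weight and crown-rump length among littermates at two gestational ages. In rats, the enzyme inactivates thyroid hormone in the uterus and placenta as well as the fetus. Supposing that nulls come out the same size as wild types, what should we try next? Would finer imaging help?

Both sides of your comparison depend on one pregnancy, which the mutation could disturb. A control that suffers the same insult as the test group makes that insult look harmless, however finely you measure. In rat glaucoma surgery, a snug sham suture can itself raise eye pressure, probably by slowly tightening, and so narrow the gap between sham and treated eyes.

Your wild-type littermates could be just such a sham, leading you to dismiss a real growth effect. In mouse Dio3 intercrosses, even wild types can be delayed or malformed, possibly through altered hormone exposure. In rats that is only a suspicion.

Test it by running wild-type × wild-type matings alongside intercrosses at both ages, matching colony, breeder age and parity. Compare the two wild-type groups at each age, with dams as replicates. If they agree within a narrow confidence interval, littermates suffice for that measurement. If they differ, check mating times and litter sizes, and report the nulls against both baselines.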